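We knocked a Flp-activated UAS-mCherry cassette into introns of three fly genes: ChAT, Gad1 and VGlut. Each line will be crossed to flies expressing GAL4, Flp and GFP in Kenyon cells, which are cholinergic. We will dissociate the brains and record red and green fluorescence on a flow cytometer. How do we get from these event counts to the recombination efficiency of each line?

Consider what makes an event red. The cassette must recombine, with probability r, and its reporter must then be detectably expressed, with probability e. Hence:

f = double-positive events / GFP-positive events = r × e.

Reading f as efficiency assumes that e is 1 because the cassette has its own UAS. Yet a cell that silences the host gene may silence the reporter too, taking e to zero. All we can conclude is that r ≥ f.

Since e depends on both locus and cell type, predict each pairing from host-gene expression. Here ChAT should label, while Gad1 and VGlut may give nothing.

A faulty stock also gives zero, so cross both doubtful lines to nSyb-GAL4 with UAS-Flp and look for a locus-specific pattern. In parallel, test your driver and Flp on an allele known to label Kenyon cells. If both controls label, the zero is valid.

Silencing is a hypothesis drawn from two loci in one cell type. To separate r from e, sort dark GFP-positive cells and use PCR specific for the recombined cassette.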